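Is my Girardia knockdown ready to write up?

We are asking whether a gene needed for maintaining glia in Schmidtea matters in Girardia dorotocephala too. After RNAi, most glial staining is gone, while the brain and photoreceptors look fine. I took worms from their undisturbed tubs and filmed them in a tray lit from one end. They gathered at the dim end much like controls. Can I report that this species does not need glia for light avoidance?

Not yet, because you have only shown that they manage when rested. Glia-depleted planarians can pass that test and then lag or fail after prolonged stimulation, while controls carry on normally. Glia may be needed to remove transmitters and waste during sustained activity, although that explanation has not been tested. You need a comparison across a long challenge, and a few seconds of vibration should not be assumed to substitute.

Begin with a five-minute baseline for each group, releasing the worms at the center of a tray shielded from outside light. Next, give both groups 20 uninterrupted minutes on an orbital shaker at 50 to 100 rpm, with an LED lamp shining directly on them from 25 to 30 centimeters. Use identical dishes with equal volumes of planarian water, and check that the temperature holds steady. Girardia may need different settings, so try spare controls first and reduce the challenge if they stop performing normally.

Then go straight back to the tray for another five minutes. Nobody knows how fast the worms recover, so skip dark acclimation and stagger the dishes to give each the same brief transfer.

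Note positions once a minute, which helps separate latecomers from failures, and keep both in the data. Compare each group's mean with the midpoint using Bonferroni-corrected one-sample t-tests, leaving out time zero. Compare the groups directly as well. With dark scored high, estimate (RNAi after − RNAi before) − (control after − control before) in a model that accounts for batch and repeated measurements. An estimate below zero points to a defect that stimulation uncovers.

Run some worms twice without the challenge to see whether retesting alone matters. Check speed and heading to learn whether movement or steering suffers, and verify glial loss in the tested animals.

Word your conclusion cautiously. Support for the procedure is still limited, residual glia may shrink the effect, and your gene may also act outside glia.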